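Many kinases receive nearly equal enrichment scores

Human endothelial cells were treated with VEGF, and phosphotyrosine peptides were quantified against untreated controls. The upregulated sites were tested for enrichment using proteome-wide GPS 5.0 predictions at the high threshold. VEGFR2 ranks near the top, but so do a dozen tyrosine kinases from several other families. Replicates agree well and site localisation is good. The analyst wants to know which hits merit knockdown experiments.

Likely cause: The hits may share most of their predicted substrates. Raising stringency worsens this for GPS 5.0 tyrosine models, because unshared sites are lost proportionally faster than shared ones. A training preference for well-studied sites is a possible, unconfirmed reason.

Diagnosis: Regenerate the sets over known phosphotyrosines at high (4% false-positive rate), medium (9%) and low (15%). Compute J = |A ∩ B|/|A ∪ B| for each pair of sets, and connect kinases when J is about 0.5 or greater. Look for more connected kinases at high, with your hits in a cluster spanning families. To test for a common core, exclude the sites with the most assignments and recalculate. To assess study bias, check whether assignments per site increase with the number of databases listing it.

Remedy: Rerun enrichment at the threshold giving the fewest connected kinases and sufficient coverage, which will usually be low. Plan knockdowns around any remaining clusters, since enrichment cannot reliably rank their members.

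Caution: Assess other predictors and serine/threonine models separately, as tightening generally helps them.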